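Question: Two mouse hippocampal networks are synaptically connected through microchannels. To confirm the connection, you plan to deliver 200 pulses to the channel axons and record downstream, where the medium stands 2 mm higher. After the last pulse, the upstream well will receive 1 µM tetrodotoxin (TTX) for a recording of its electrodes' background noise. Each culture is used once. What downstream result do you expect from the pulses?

Model answer: The plan puts an inhibitor next to a pathway that it could shut down. When confinement is imperfect, that arrangement can make a working pathway appear dead. Upstream TTX can eliminate most responses to channel stimulation even against a counterflow, probably by reaching the stimulated stretch of axon. This is why upstream silencing during stimulation calls for the synaptic blockers CPP and CNQX, at 50 µM each.

For that failure to occur, however, the drug must be present while the axons are being tested. Here all the pulses precede it, and no culture carries residue from an earlier session.

I therefore expect ordinary evoked responses, with early spikes followed by recurrent network activity. Deliver the train, count the downstream spikes, and then add TTX for the noise recording as planned.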